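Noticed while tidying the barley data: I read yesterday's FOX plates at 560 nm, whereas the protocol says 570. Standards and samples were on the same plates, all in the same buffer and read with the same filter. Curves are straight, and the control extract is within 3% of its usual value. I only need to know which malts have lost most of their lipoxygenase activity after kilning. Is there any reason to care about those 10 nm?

No, those 10 nm don't matter here, and you can keep the data. The iron and xylenol orange complex has a broad absorbance band, and 560 nm is one of the most commonly used wavelengths for FOX. Any small change in sensitivity applies equally to your standards and samples, so it cancels when you calculate concentrations from the curve on the same plate. Straight curves and a control within 3% of its usual value confirm that the assay behaved, and losing most of the activity is a far bigger effect than anything the filter could produce.

As you finish tidying:

- Record that these plates were read at 560 nm, and use each plate's own standards.
- Compare calculated activities when combining them with other days, since raw absorbances may differ a little between filters.
- Express each kilned malt as a percentage of its unkilned counterpart if you have one, using dry weight because green malt holds much more water.
- Report any malts indistinguishable from the blank as below detection, without trying to rank them.

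There's no need to repeat or correct anything. Rereading yesterday's plates at 570 nm would actually give you worse numbers, because the color drifts on standing. For the next batch, either filter is fine as long as the standards and samples share it.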